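Fluorescent spots accumulate in amoebae when a drug stops their recycling compartments from digesting, and the increase is taken to measure autophagy. After long exposures, however, counts shift even in mutants incapable of autophagy, possibly because other processes are disturbed. Workers therefore choose an exposure that leaves the mutant unchanged, accepting incomplete inhibition. The strongest treatment need not be the most interpretable.

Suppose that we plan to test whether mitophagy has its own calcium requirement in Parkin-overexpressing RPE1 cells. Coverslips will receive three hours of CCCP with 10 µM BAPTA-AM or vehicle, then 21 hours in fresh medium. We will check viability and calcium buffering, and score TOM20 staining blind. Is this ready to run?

The plan confirms that the drug reaches its target, but not that it spares other processes behind the score. Any such effect is counted as the intended one. Retained mitochondria are our equivalent of the spots, and stalled general autophagy is the extra source, exaggerating the specific need for calcium. Unlike the amoeba workers, we adjust concentration and measure the second process directly.

The plan needs a pilot, because 10 µM can suppress autophagic flux in these cells. Limited evidence favours 5 µM, which inhibits clearance without detectably impairing flux.

1. Load vehicle or 2.5, 5 or 10 µM BAPTA-AM, with and without CCCP.
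2. Give paired wells 200 nM bafilomycin or none for about two hours, and blot for LC3.
3. Normalise for loading, and calculate flux as LC3-II with bafilomycin minus LC3-II without it.
4. Score clearance only at doses whose flux stays close to vehicle.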